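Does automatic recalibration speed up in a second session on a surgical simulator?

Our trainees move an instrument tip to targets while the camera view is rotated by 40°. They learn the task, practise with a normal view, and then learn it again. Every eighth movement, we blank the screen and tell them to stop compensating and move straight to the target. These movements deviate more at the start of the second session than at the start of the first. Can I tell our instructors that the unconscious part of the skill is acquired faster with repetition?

Best answer: Each blank-screen movement combines recalibration with whatever deliberate compensation the trainee failed to switch off. Between sessions,

probe change ≈ implicit change + retained fraction × aiming change.

Returning trainees recall their strategy almost immediately. If they aim 20° further and retain 15%, you gain 3° without any extra recalibration. Such leakage is inferred from disagreement between methods, so check it on your simulator:

1. Replace the probes with a report of intended aim before every movement in both sessions. Trainees always try to hit the target, and implicit adaptation is movement angle minus reported aim.
2. Finish each session with about ten no-feedback cycles through the targets, aimed directly at them. Match the preceding pauses.
3. Between sessions, give at least as many normal-view cycles as learning cycles, checking for rebound after one-minute breaks.
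4. Give a control group matched normal-view practice before their first rotation, because that practice itself suppresses later adaptation.

Test in both directions. Distrust any early gain that accompanies greater aiming and vanishes once performance converges.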